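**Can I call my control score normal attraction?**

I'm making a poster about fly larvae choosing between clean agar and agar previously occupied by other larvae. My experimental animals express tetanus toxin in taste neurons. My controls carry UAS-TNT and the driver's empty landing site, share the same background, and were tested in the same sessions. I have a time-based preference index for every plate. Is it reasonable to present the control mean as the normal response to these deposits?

**Best answer**

Yes. You would have reason to hesitate if your controls expressed inactive tetanus toxin (IMPTV). That protein can itself dampen attraction, producing a score between those of non-expressing and silenced larvae, so it can make the normal response look too small.

Your controls have an empty landing site, which supplies no GAL4 to drive either form of the toxin. They are already the right animals for measuring normal behavior. Average their indices with plates as replicates, add a confidence interval, and present that as normal attraction under your assay conditions.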